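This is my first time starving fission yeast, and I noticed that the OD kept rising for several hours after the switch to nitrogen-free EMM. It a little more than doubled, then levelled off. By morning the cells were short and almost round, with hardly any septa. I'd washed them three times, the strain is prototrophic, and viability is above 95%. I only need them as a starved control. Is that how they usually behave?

That's exactly how they usually behave. When nitrogen is removed, fission yeast divide about twice with little growth in between, then arrest mostly in G1 and settle into quiescence over roughly a day. That gives you short, rounded cells with hardly any septa.

The early OD rise is normal too, and doesn't suggest poor washing. The cells draw on internal nitrogen reserves and still have plenty of glucose. Cell number typically rises about fourfold, but OD rises less because the cells get smaller. With a plateau and viability above 95%, you have a good starved control.

For reproducibility, start each time from log-phase cells at the same density, around OD 0.2 to 0.5, and keep the temperature and starvation time fixed. Overnight to 24 hours suits a quiescent control, while a few hours is usually enough for early responses such as autophagy induction.

When comparing them with growing cells, normalise by cell count or total protein, since equal ODs won't contain equal numbers of cells. If you're making extracts, starved cells have tougher walls, so check breakage under the microscope and bead-beat for longer if needed. Otherwise, go ahead and use them.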